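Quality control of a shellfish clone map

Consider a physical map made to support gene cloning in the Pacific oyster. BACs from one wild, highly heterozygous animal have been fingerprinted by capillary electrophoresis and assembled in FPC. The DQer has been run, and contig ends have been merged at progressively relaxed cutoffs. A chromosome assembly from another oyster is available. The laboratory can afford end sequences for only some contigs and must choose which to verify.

Unrelated regions can share enough bands, possibly through repeats, to join even in a stringent initial build. The DQer merely retries contigs at stricter cutoffs, so these joins can persist along with their questionable (Q) clones. An audit of end-merges never reaches them.

The key step is to divide each final contig's Q clones by its total clones and rank the results. Begin above roughly 20%, or twice the map average, discounting tiny contigs with one Q. Also sample random low-Q contigs and late merges.

Align repeat-masked BAC ends from along each candidate to the reference. Keep unambiguous, consistently oriented pairs within about twice the mean insert length. Two or more clones on each of two chromosomes establish a chimera, and distant clusters on one chromosome also need attention. A lone discordant clone is simply removed.

Try rebuilding confirmed chimeras more strictly, but expect many to withstand even 1e-60. Divide those by their anchors and verify that each piece maps to one region.

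The threshold has thin support and laboratories' results differ, so compare confirmation rates in your high-Q and random samples. Q fraction alone never justifies splitting.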